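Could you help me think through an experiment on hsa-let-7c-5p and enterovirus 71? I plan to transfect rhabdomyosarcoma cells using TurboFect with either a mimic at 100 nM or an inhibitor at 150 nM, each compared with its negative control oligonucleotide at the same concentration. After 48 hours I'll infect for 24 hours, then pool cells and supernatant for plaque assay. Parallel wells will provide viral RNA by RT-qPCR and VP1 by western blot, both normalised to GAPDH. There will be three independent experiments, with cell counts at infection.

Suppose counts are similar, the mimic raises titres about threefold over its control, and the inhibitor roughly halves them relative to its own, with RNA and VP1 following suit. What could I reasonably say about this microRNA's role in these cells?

Picture what one of your cells goes through. In the first hours it takes up cationic polymer complexes carrying a substantial dose of oligonucleotide, which may stress its endosomes or trigger RNA sensors and change its permissiveness. But a cell in the matched control well receives the same polymer and the same load, and both have two days to settle before the virus arrives. To explain your result, nonspecific effects would have to favour the virus threefold in one matched pair and hinder it twofold in the other, while leaving cell counts similar. That is much less likely than opposite changes in let-7 activity. Any shared shift in baseline largely cancels within each comparison.

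Over the first day, the mimic enters Argonaute and begins repressing targets, or the inhibitor binds endogenous let-7 and releases them. By 48 hours, many target proteins have adjusted. Division dilutes the oligonucleotides, but their effects usually last several days, so the cell should still be in the intended state during infection. It then makes virus and may lyse, and pooling cells with supernatant captures the yield either way. RNA and VP1 moving with titre support a real change in production.

The cell also contains other let-7 family members with the same seed. Your mimic represses their shared targets, and your inhibitor probably captures some of those relatives. This limits any claim that let-7c-5p is uniquely responsible, but leaves the direction of the effect intact.

You could reasonably say that let-7c-5p promotes enterovirus 71 replication in these rhabdomyosarcoma cells: raising it increases infectious yield, and the inhibitor result indicates that endogenous let-7c-5p, possibly with its close relatives, supports full replication. The effect is modest and consistent across readouts. Which targets mediate it, and which stage of infection benefits, would remain open.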